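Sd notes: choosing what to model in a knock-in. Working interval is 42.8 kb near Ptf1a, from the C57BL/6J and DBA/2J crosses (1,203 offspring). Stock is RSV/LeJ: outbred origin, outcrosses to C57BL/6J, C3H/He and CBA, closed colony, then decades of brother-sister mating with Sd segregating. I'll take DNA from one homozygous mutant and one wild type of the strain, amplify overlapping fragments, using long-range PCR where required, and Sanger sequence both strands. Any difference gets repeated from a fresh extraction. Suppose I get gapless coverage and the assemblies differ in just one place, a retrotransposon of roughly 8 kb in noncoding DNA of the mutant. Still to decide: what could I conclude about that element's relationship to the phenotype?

If a faithful knock-in produced normal mice, the first suspect would be the comparison chromosome. Keeping Sd segregating also preserves its flanking DNA, so mutant and wild-type segments could descend from different founders, and the element could be a harmless ancestral variant. Fresh extractions would simply confirm it.

The sequence makes that unlikely. Distinct ancestral haplotypes would typically differ at roughly tens to hundreds of sites over 42.8 kb, whereas these are otherwise identical. More decisively, mapping places Sd within this interval, so an innocent insertion would require a second, causal difference, and gapless coverage found none.

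Working further back, overlapping PCR could conceal a tandem duplication while every fragment read normally. However, that requires a second rare structural event in the same small interval on an otherwise identical haplotype, which is a remote coincidence.

Given the mapped boundaries, the retrotransposon is very probably the Sd mutation and is the right thing to model, using the whole element in its native position and orientation. Altered regulation of a nearby gene such as Ptf1a is plausible, but the sequence alone establishes neither target nor mechanism. The knock-in would test sufficiency.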